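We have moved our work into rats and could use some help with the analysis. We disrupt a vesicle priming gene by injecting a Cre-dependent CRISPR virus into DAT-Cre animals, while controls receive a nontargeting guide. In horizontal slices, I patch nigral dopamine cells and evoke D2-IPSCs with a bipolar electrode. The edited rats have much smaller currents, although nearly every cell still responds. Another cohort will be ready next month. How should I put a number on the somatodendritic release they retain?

An electrically evoked midbrain D2-IPSC includes input from norepinephrine axons, whose transmitter also activates D2 receptors. Your editing leaves those axons intact. Their input is minor in a control but can be about half of a mutant's current, so the raw ratio overstates what survives. Sulpiride subtraction cannot separate sources that share a receptor.

That rough size comes from limited mouse evidence, so measure it in your rats. Treat both groups identically, with one cell per slice.

1. Block AMPA, NMDA, GABA-A and GABA-B receptors, and allow at least five minutes after break-in.
2. Deliver a train every minute throughout, such as five pulses at 40 Hz and 250 µA. Average three stable peaks to get B.
3. Add 1 µM UK14,304 for about eight minutes. It suppresses the norepinephrine axons through their α2 autoreceptors. Average three plateau peaks to get U.
4. Change to the α2 antagonist idazoxan, at 1 µM for about eight minutes, and average three more. A return toward B distinguishes suppression from rundown.
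5. Average within rats, then across rats. Calculate percentage remaining as 100 × mean U(edited) / mean U(control), bootstrap rats for the interval, and show the ratio of B values beside it.

Expect B − U to be similar between groups and (B − U)/B to be larger after editing. Matching fractional losses would suggest rundown or a drug effect on dopamine cells. Also verify that tetrodotoxin and sulpiride each eliminate the residual, and test postsynaptic responsiveness with 1 and 10 µM dopamine, dividing currents by capacitance.

Call your result UK14,304-resistant D2 transmission, since suppression may be partial and current need not track release linearly. Incomplete editing or lingering protein could account for what is left.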